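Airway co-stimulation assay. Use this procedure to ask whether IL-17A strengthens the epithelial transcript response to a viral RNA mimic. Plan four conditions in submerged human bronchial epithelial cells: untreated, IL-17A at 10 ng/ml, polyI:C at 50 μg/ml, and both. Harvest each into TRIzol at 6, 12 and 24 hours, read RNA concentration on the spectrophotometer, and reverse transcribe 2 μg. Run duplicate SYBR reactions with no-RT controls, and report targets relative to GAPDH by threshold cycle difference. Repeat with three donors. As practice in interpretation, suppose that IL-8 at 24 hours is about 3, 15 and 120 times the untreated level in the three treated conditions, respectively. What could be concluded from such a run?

Start with what the single treatments predict. Adding their increments gives 3 + 15 − 1, or 17-fold, while multiplying their effects gives 45-fold. Your 120-fold is about seven times the additive expectation and 2.7 times the multiplicative one, equivalent to roughly 2.8 and 1.4 PCR cycles.

GAPDH could move, since a day of polyI:C can stress cells and promote RNA degradation. However, any shift caused by polyI:C alone is shared by both conditions containing it. To explain the eightfold difference between them, adding IL-17A would have to lower GAPDH by another three cycles. A rough half-cycle shift is more plausible and would change the estimate only 1.4-fold. Because every reaction starts with 2 μg of RNA, a three-cycle shift would also be obvious in the raw GAPDH values.

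Saturation is similarly unlikely to mislead you. That RNA input is within the capacity of many reverse transcription systems, and a 120-fold range spans only about seven cycles, comfortably within a working SYBR assay. A ceiling on IL-8 production or detection would tend to shrink the enhancement.

If the pattern holds across donors, you could conclude that IL-17A strengthens the polyI:C-induced IL-8 transcript response about eightfold at 24 hours, and that the combination is clearly more than additive at these doses in submerged cultures. The 6- and 12-hour samples will show whether the response is higher early or lasts longer. The run would not distinguish increased transcription from mRNA stabilisation, or establish how much protein is secreted.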